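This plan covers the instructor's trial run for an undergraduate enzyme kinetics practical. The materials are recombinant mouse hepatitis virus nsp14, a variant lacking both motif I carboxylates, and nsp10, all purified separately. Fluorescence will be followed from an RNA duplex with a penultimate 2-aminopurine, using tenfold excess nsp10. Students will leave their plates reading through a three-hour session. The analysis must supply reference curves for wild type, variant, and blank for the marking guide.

Three hours with excess nsp10 gives even a feeble nuclease time to produce a signal. This variant can read flat by FRET, but that does not guarantee a flat 2-aminopurine trace. Findings for its SARS-CoV-2 counterpart, D90A/E92A, conflict for unknown reasons, so the instructor must measure the curve before writing the answer.

The trial will last the full session, because the two excisions needed to release the reporter can cause a long lag. It will include enzyme-free RNA, nsp10 alone, each nsp14 alone, and both mixtures at matched concentrations. A rise confined to the mixture will support intrinsic activity, without excluding wild-type carryover. A comparable rise from one component will suggest contaminating RNase. The same preparations will be checked on a gel.

Conversion will be calculated as (F − F_RNA)/(F_free − F_RNA) from equimolar intact RNA and free reporter. We will compare lags and subsequent slopes per unit enzyme. The marking guide will credit "detected" or "not detected" when the student's traces, conditions, and detection limit support it.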